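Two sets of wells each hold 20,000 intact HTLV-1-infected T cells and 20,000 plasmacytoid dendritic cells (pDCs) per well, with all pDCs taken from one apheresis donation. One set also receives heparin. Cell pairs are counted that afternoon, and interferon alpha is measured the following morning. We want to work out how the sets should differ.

Interferon follows contact with matrix-bound virus, so, roughly, output = contacts × stimulation per contact.

Competition would lower the second factor, but embedded virions are probably shielded. Heparin, being multivalent, may bridge matrix and pDC, raising the first. The product should therefore rise. Transmission to T cells appears nowhere in this relation and may stay unchanged.

It follows that we should calculate separate treated-to-untreated ratios for pair frequency, interferon and reporter-cell infection, expecting the first two to exceed one. Because evidence is scant and bridging is inferred, confirm the direction across doses.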